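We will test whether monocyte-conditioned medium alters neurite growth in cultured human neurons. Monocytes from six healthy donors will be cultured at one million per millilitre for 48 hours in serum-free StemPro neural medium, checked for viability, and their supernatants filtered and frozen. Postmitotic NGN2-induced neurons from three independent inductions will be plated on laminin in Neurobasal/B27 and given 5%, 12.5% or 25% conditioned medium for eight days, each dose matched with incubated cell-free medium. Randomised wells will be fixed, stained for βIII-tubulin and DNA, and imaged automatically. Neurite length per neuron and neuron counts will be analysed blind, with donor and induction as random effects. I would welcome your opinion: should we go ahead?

Our measurement is the length of βIII-tubulin-positive processes divided by the number of neurons, so let's ask what could move that ratio if monocytes released nothing active. The obvious candidate is StemPro itself, since its supplements could affect growth and adding it dilutes the Neurobasal/B27. But each dose has a matching dose of incubated cell-free medium, so the formulation and its decay during incubation appear on both sides of the comparison.

That control does not reproduce the monocytes' consumption of nutrients or production of lactate. However, at least three quarters of the final medium is rich, buffered neuronal medium, which makes starvation or acidification unlikely. Dying monocytes could release their contents in serum-free culture, but the viability check should reveal substantial death. Filtering and freezing also leave little chance of transferred cells adding nuclei to our images.

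Could the denominator mislead us? Growth factors might expand progenitors, whose offspring would lower the average length, but these are postmitotic NGN2 neurons. Selective death could also shift the average, and the neuron counts let us see whether a length change comes with cell loss. After eight days, neurites will probably cross and bundle, which could blunt a small difference. Still, total length per neuron does not require assigning each process to its own cell body, and the lower doses help if a response levels off.

With inactive supernatant, then, we would expect each dose to resemble its matched control. A consistent separation across donors and inductions would point to conditioning by monocytes. It would not identify the responsible molecule, but the question does not require that.

I would go ahead as planned. I am fairly confident that the risk of mistaking a base-medium effect or a change in cell number for altered neurite growth is low.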